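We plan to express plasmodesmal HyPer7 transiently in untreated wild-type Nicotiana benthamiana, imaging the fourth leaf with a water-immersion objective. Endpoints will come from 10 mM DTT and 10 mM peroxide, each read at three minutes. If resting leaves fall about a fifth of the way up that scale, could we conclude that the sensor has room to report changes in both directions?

Your zero comes from treating living tissue, and such a reference misleads if the tissue pushes it the wrong way. That can happen when redox balance is altered. In salicylic-acid-depleted or peroxidase-overexpressing leaves, DTT can oxidise HyPer7, probably through provoked peroxide production, so the floor rises and resting oxidation is understated.

You, however, are using unaltered wild type and reading at plasmodesmata. In that tissue and compartment, 10 mM DTT lowers the ratio about as far as targeted ascorbate peroxidase does, and your peroxide dose saturates the response.

So yes, you could. Use the ordinary calibration, 100 × (R − Rmin)/(Rmax − Rmin), where R is the resting ratio and DTT supplies Rmin. Report it as an index of the sensor's working range, with more room to rise than to fall.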